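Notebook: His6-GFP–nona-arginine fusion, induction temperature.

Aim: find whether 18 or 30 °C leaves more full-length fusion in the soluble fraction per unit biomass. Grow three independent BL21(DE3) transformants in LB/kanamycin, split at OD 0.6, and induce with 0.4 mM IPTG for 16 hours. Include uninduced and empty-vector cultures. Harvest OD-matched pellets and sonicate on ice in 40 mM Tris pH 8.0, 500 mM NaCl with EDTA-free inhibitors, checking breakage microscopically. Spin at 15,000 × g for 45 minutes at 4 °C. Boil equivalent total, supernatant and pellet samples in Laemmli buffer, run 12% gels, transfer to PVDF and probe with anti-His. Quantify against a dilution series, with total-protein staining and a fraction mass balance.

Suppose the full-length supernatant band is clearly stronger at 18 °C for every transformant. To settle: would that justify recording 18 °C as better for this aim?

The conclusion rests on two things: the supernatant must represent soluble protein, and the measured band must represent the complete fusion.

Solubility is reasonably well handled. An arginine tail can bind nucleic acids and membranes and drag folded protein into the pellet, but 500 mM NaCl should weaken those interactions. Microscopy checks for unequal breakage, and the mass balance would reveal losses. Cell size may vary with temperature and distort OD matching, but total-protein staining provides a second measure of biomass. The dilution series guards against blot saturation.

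Band identity is adequate for a ranking. Empty-vector and uninduced lanes identify the product, and substantial truncations run separately. Loss of a few arginines could go unseen, but BL21(DE3) lacks OmpT, lysis is cold and inhibited, and cooler growth generally reduces proteolysis, so trimming is unlikely to create an advantage at 18 °C.

The remaining question is whether the cationic tail could hide the tag. Such fusions can be captured poorly from native lysate on nickel resin, which would distort a comparison of purified yields. These samples are boiled in SDS and blotted without any capture, so that loss cannot occur.

Run the plan as written, and record 18 °C as better if the band is clearly stronger in all three transformants. That supports more soluble full-length fusion per unit biomass after this 16-hour induction. It makes no claim about folding, activity or later column recovery, none of which the aim requires.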